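A chemist would naturally assume that surplus reagent is at worst wasted. But when ketones in natural organic matter are turned into amines for mass spectrometry, labelling rises with dose and then drops, until a large excess looks much like an underdose. The reason is unknown.

Microbiologists expect a plateau too, when they grade bifidobacteria by growth on a milk oligosaccharide. Yet the standard 2% sugar can support a much thinner culture than a third as much, again without explanation. I see no common mechanism, only a common curve, with a hump where everyone expected a shelf.

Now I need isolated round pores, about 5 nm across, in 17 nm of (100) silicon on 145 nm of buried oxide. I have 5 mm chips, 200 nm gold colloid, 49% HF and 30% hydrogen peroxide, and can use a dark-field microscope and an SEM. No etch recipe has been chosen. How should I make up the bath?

I too must choose how much to feed a reaction, and I can't assume that anything above enough is harmless. Here the feed is peroxide, and what I stand to lose is shape. Bulk practice asks only that [HF]/([HF] + [H2O2]) exceed 0.7, which would happily allow 150 mM.

The particulars have to come from thin-film experience. At that concentration the gold stays on the silicon and wanders, leaving slits under 10 nm wide and up to micrometers long. The likely explanation is that oxide halts downward etching while oxidant sustains it laterally. Even 40–80 mM is unreliable, though the evidence is only qualitative.

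I'll mix fresh water, HF and peroxide stocks at 160:320:1 by volume, for about 19 M HF and 20 mM peroxide. With backside oxide protected and full HF precautions, since small splashes can kill, a test chip gets 15 µL for 60 seconds. I'll look for circular undercuts and scan several micrometers by SEM. If there are slits, I'll halve the peroxide and leave the HF alone.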